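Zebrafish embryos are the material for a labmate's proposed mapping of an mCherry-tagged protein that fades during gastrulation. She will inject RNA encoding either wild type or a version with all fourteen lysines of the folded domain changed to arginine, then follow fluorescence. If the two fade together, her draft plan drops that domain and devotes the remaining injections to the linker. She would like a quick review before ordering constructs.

Matching fades would leave the domain unresolved. In Arabidopsis female spore mother cells, a large folded-domain block in H1.1-RFP is depleted normally although one of its substitutions alone makes the protein persist. Fish proteins are untested in this respect, so she should allow for the same masking.

She should rank the fourteen lysines by ubiquitination evidence, then score small mutants blind beside wild type in independent clutches, splitting any set that persists. Add the best single-site mutant and a set of about six leading sites to this order.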